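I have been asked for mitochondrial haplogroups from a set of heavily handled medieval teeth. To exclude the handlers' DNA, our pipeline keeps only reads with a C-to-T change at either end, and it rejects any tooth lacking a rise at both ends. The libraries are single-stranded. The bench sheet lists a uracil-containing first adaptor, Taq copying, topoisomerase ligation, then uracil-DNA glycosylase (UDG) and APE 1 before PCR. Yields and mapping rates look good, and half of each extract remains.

A quick run could reject ancient teeth as modern and build the other haplogroups from too few damaged reads. The enzymes meant for adaptor dimers also attack sample uracils, and the Taq copy is still unfinished when they act. The 3′ C-to-T rise can vanish while 5′ damage, yield and mapping stay normal.

I will therefore plot each end separately before filtering. If only the 5′ end rises, I will remake a library from the same extract. The evidence for this effect is narrow and the asymmetry is unexplained, so I want that direct check.

I need a short, HPLC-purified, 5′-phosphorylated first adaptor with dSpacer, a stable abasic analogue, replacing its uracil. After ligation, copying, second adaptor attachment and purification, I will leave out both enzymes, fill in at 72°C for five minutes before denaturing, and amplify with a uracil-tolerant polymerase. Dimer suppression is weaker at very low input, so I will include a blank and a dilution series.

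If the 3′ rise returns, I will remake the rest before calling haplogroups.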